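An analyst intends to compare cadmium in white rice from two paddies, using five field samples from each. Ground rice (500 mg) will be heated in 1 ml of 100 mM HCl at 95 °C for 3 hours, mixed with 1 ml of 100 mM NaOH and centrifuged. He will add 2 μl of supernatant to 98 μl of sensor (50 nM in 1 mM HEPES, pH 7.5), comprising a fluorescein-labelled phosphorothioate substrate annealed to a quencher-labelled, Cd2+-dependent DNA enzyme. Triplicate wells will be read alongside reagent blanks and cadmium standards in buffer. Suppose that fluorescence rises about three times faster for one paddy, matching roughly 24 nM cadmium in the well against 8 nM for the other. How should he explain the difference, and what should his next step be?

I'll first convert the readings back to rice. Putting 500 mg into 2 ml and diluting fiftyfold gives 5 g of rice per litre in the well. So 24 and 8 nM correspond to about 0.54 and 0.18 mg/kg, on either side of a 0.4 mg/kg limit, which would read 17.8 nM.

The standards contain no rice, so I wonder whether phytate, peptides or other digest material could bind cadmium, slow the enzyme or dim fluorescein. Polishing removes much of the phytate, centrifugation removes solids, and the dilution weakens what remains. Some under-recovery could persist, and it would not cancel against buffer standards. It should largely cancel between two identically treated white rices, however. To create this result, one paddy's extracts would need to be suppressed three times as much as the other's, which seems unlikely. Masking would also mean that the high paddy is worse than it looks.

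The weak buffer makes me check pH too. A 5% mismatch between acid and alkali leaves about 50 μM excess in the well, shifting 1 mM HEPES by roughly 0.1 unit. That is too little for a threefold change, and both sets share the reagents.

Could another sulfur-loving metal cleave the substrate? Mercury and lead are normally scarce in rice. Copper and zinc are more abundant, but the enzyme favours cadmium and their levels usually vary much less between paddies, whereas cadmium readily varies threefold with soil contamination, acidity and drainage.

I would explain the result as a real difference, with roughly three times as much cadmium in one paddy's rice, probably above 0.4 mg/kg. His next step is to confirm both sets by ICP-MS after full digestion, since the absolute values remain screening estimates, particularly for clearing the lower paddy. Meanwhile he should hold the higher paddy's rice, then examine its soil and irrigation water.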